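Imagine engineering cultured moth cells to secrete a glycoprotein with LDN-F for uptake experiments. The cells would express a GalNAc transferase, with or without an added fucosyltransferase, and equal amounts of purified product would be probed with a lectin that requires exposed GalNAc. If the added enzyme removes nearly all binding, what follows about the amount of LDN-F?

Binding reflects exposed GalNAc, so lost binding reflects masked GalNAc plus missing GalNAc. One reading cannot determine both terms. Fucosylated branches lacking GalNAc occur in engineered Nicotiana benthamiana and might occur in moth cells.

A GalNAc residue weighs 203 Da, so mass separates the two products. Because other structures can share those masses, record MALDI-TOF spectra of released, labelled glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Report a mixture if a substantial resistant peak lies 203 Da below LDN-F. Accept the construct if LDN-F dominates without it.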